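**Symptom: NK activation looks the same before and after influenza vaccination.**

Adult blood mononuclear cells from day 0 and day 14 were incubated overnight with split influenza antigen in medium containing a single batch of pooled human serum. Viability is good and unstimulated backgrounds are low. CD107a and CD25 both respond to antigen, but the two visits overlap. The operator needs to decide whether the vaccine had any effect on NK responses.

**Likely cause:** Influenza IgG in the pool supports both markers regardless of visit. CD25 also needs type I interferon and poorly reflects IL-2 help.

**Remedy:** To detect cellular change, measure background-subtracted IFN-γ at both visits, using untreated and protein G-depleted aliquots of that batch. Analyze cytomegalovirus-positive donors separately, expecting little boost. To detect antibody-mediated change, compare CD107a on identical baseline cells given the donor's day 0 or day 14 plasma, one vaccine type at a time.

**Verify:** Intramuscular vaccination can increase plasma-driven CD107a, but experience across laboratories is inconsistent. Test the direction locally, and confirm that depletion spares IFN-γ.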